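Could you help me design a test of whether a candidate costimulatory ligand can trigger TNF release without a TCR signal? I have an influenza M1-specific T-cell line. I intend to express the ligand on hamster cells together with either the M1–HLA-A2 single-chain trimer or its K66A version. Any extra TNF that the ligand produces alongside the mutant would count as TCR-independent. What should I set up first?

Validate the mutant first. K66A does not silence every HLA-A2-restricted TCR, so ordinary costimulation of a surviving signal could masquerade as TCR independence. Unless you already know it silences your line, make the M1 trimer with V152E. That change silences a hepatitis B-specific line that K66A still activates, plus one unrelated TCR, though yours needs its own test. Without the ligand, compare it with wild type at equal surface HLA-A2. Add the ligand only once wild type stimulates and the mutant gives no more response than untransfected cells.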